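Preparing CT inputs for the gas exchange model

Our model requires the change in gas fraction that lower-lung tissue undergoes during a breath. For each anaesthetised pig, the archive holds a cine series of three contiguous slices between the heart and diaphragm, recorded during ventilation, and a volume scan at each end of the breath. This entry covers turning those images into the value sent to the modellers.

1. Correct density before converting it. Porcine lung at this level becomes about 3 HU denser per millimetre towards the hila. Inspiration draws that denser tissue into the plane, so the raw fall would give the model too little aeration change.
2. Mask large vessels and bronchi identically throughout, because small inclusions shift means.
3. Fit inspiratory density against slice position to obtain g, positive cranially. Use the cine series, since holds permit extra recruitment.
4. Deformably register the expiratory volume to the inspiratory one, inspect the match and measure mean caudal travel d. Repeat by PEEP and ventral-to-dorsal band, because travel is uneven.
5. Subtract g × d from the inspiration-minus-expiration change. For example, −60 HU with g = 3 HU/mm and d = 4 mm becomes −72 HU.
6. Divide by −10 for the approximate gas gain in percentage points. The example gives 7.2 instead of 6.0.
7. Compare tracked and fixed-plane changes in the volumes before exporting. The correction has not been directly validated, and other laboratories' findings on the gradient are mixed.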